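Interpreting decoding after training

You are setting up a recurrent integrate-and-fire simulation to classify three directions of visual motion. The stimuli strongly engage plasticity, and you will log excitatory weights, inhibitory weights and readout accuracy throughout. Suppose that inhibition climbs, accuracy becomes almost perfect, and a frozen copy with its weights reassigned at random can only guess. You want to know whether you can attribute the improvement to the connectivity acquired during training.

The climb in inhibition is the important clue. Under these conditions, an untrained random network given the same final balance achieves nearly the same improvement. A copy that only guesses therefore cannot establish that acquired connectivity was necessary.

The cause of its failure is unknown. Reassignment might leave heavily driven cells with too little inhibition, or the weights might work only while they keep adapting. Neither idea has been tested, and you can proceed without choosing between them.

1. Calculate initial and final g as inhibitory strength divided by excitatory strength. Use mean peak conductance, weights included, × decay time × |rest − reversal| for each.
2. Redraw weights from the initial distribution. Multiply inhibitory weights by final g/initial g and turn plasticity off.
3. Run identical motion inputs through the initial, trained and matched networks. Train separate readouts and compare held-out accuracy over several seeds.

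For a large shortfall, additionally match connection-type means and firing rates, irregularity and synchrony during stimulation. If most of the gain returns, state that this share needs no learned connectivity.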